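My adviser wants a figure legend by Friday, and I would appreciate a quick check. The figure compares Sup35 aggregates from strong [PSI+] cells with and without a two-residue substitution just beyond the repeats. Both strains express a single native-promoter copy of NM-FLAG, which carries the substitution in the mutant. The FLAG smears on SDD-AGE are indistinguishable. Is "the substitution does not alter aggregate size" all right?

For Friday, write "no size difference was detected in the presence of NM-FLAG." A tagged fragment can wipe out a real shift, and matching the mutation, promoter and copy number does not prevent that. It doesn't always happen, so test your mutant. Run both strains without NM-FLAG at matched Sup35 levels, probe with anti-Sup35, and base the final legend on those lanes. If you still need FLAG, insert it between M and C in full-length Sup35 of each allele, and use it only after it reproduces the untagged result on the same gel.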